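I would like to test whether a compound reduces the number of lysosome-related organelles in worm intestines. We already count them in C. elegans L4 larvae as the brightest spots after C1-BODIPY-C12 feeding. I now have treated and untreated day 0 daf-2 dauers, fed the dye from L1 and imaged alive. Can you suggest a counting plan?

Your spot counter would probably be counting fat stores. This dye highlights lysosome-related gut granules at L4, but in day 0 daf-2 dauers most bright objects are lipid droplets.

First raise untreated daf-2 and daf-2; glo-4 worms together, and image both at dauer day 0 with identical labelling and exposure. The double mutant lacks gut granules. If its spots remain, they cannot serve as your granule count, and you need an independent granule marker to assess the compound. Only their disappearance would support keeping your L4 assay.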